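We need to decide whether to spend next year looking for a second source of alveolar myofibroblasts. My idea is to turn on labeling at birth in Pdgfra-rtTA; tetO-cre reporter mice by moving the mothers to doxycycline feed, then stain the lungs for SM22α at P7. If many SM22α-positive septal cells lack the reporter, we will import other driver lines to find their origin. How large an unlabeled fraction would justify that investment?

No cutoff is meaningful until you know how completely the Pdgfra population was labeled. A cell that never received enough doxycycline looks just like a cell from another source. Feeding only the mother invites this error, probably because little drug reaches the litter in milk.

Change the induction first. Weigh the pups at P0 and give each one 100 mg/kg doxycycline intraperitoneally. For a 1.6 g animal, that is 16 µL of a 10 mg/mL solution in sterile saline. Start the mother on 625 mg/kg doxycycline feed the same day, never before delivery, and continue to P7.

The benefit of injection has only been described qualitatively, so measure your own coverage. Divide the number of cells positive for both PDGFRα and reporter by all PDGFRα-positive cells, and confirm that undosed mice of that genotype show little labeling. If coverage is low, review the injection technique and then try repeat doses in a pilot. Consider importing new lines only if coverage is high and unlabeled myofibroblasts clearly exceed what missed recombination could explain.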